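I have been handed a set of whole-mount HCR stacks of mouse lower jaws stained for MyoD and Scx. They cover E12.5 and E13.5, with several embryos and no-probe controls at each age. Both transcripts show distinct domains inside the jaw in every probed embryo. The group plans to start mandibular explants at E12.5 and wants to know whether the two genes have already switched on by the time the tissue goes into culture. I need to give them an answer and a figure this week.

My first thought is whether this needs fresh-frozen sections. It would if I had to rely on a blank jaw. Fixed whole mounts can overlook faint early transcripts in facial mesenchyme, which pushes apparent onset later and can make one gene seem to follow another.

Here, though, both genes are visible in the jaw itself at E12.5, and the group only asks whether they are on by then. No part of the answer rests on a negative. Finding still earlier expression would leave it unchanged, so I will score the stacks I have in the ordinary way.

1. I will confirm each embryo's stage from its morphology, using the same criteria the group will use for the explants.
2. I will check that probed samples and controls were acquired with matching confocal settings.
3. I will outline the mandible by anatomical landmarks and step through the optical planes, so that signal from an overlying structure is not assigned to it.
4. I will compare each channel with its no-probe control and exclude autofluorescent blood cells.
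5. I will record the domains embryo by embryo, checking that each continues through neighboring planes and occupies a consistent position.
6. I will prepare a projection and a representative single plane, with the control displayed at the same contrast.

Once those routine checks are done, I can write that both transcripts are detected in the lower jaw by whole-mount HCR at E12.5, so each begins at or before the start of culture. That statement makes no claim about which came first. I will label the domains as Scx-positive, since calling them tendon would take positional evidence and further markers.

The existing images are enough for this decision, and I do not need new embryos or cryostat time.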